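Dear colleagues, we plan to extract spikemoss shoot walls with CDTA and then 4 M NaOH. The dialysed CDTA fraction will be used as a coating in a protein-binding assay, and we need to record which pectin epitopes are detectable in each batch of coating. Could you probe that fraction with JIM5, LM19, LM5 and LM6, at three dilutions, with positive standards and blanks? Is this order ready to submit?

Testing one fraction out of a series can mislead when the result is made to stand for the starting material, because the target may leave at another step. That is very likely to happen to your pectin. Spikemoss releases those epitopes mainly in NaOH, and a survey of its walls would need every pectin antibody on that extract, even JIM5, which still binds after 4 M alkali.

Your question, though, is what the coating contains, and the coating is the very fraction we would test. Pectin released afterwards never enters your assay and can't change that answer. Please submit the order unchanged. The spots may well be faint, and we will report them as the epitopes detectable in each CDTA batch.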